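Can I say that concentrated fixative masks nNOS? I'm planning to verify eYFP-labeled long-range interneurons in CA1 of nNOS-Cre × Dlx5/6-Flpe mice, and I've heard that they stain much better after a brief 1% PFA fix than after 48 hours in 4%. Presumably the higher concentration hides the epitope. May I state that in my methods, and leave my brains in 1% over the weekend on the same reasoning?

No to both. The effect is real: roughly one labeled soma in three stains after two days in 4%, against three in four after brief 1% fixation, so heavy fixation makes the targeting look worse than it is. Your explanation is plausible but unproven, because those treatments also differ in duration. If time is what matters, a weekend in 1% could lose signal too. Write that "lighter, shorter fixation improves nNOS detection." Then drop-fix in 1% for under 24 hours, and examine dendrites as well, since some cells stain nowhere else.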